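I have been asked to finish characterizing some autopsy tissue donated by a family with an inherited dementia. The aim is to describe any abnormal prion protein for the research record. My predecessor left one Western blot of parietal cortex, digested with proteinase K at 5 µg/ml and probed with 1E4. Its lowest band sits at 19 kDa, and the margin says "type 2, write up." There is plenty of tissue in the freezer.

My first thought is that gentle digestion could only leave the fragment too long. But with 1E4 at 5–10 µg/ml, the band can come out too short: type 1 can read 19 kDa. So can mostly protease-sensitive abnormal PrP. For now I can only record the band and conditions as "type undetermined."

I need to see what survives above 25 µg/ml. I'll give equal aliquots 0, 5, 10, 25, 50 and 100 µg/ml for an hour at 37 °C, then blot with both 1E4 and 3F4. I'll trust only doses where my type 1 control reads 21 kDa, my type 2 reads 19 kDa and non-CJD brain is blank, probably 50 upward.

If 19 kDa holds with both antibodies, I have support for type 2. If 21 kDa takes over, that favors type 1. If everything fades around 25 and 3F4 is empty, I'll assign neither, request PRNP sequencing and try phosphotungstate enrichment with and without protease, alongside non-CJD tissue. The evidence for that protease-sensitive pattern is very thin, so I would want those checks before describing it.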